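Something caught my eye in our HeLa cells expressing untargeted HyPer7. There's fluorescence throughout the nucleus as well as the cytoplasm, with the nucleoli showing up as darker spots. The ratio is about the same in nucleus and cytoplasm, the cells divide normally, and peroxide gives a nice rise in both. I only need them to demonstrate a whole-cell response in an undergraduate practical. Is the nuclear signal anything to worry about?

No, that's just what untargeted HyPer7 should look like, and your cells are fine for the practical. The sensor is small enough to diffuse through nuclear pores, so it fills both compartments. Nucleoli look darker because their densely packed contents partly exclude it, as they do ordinary GFP. Matching ratios, normal division and a good peroxide response are all reassuring.

For the class, I'd keep it simple:

1. Have students draw one region around each whole cell, nucleus included, avoiding saturated or very dim cells.
2. Record about two minutes of baseline, then add the peroxide dose that already works for you, diluted fresh that day. Keep the imaging settings fixed.
3. Subtract background from each channel, divide the 488 nm signal by the 405 nm signal, and plot the ratio relative to baseline.

The nucleoli also make a handy teaching point. They are dark in both raw channels but should largely disappear in the ratio image, showing how a ratio corrects for the amount of sensor present.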